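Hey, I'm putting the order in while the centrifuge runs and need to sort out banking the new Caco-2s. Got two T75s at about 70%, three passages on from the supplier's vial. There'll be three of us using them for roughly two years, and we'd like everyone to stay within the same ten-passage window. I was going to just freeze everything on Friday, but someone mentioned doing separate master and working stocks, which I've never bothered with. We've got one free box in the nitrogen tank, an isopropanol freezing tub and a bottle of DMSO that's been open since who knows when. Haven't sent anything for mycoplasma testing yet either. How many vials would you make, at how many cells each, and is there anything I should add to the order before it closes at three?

I'd do both stocks: 10 master vials and about 50 working, at 1 million cells each. Three people thawing every two months use 36, so you'll have spares, and it all fits one box.

Your flasks probably hold only 8 to 15 million cells, so bank in two rounds:

1. Freeze the master on Friday, or earlier if they reach 80%. Send spent medium for mycoplasma testing, ideally after three days without antibiotics, and treat the vials as quarantined until cleared.
2. Keep 1 to 2 million cells growing, even if that means fewer masters. Expand over two or three passages to five or six T175s, and freeze the working stock once the test is negative.
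3. Use 1 mL per vial of complete medium with 20% FBS and 10% DMSO. Leave the tub at −80 °C overnight, then transfer to nitrogen.
4. Test-thaw a vial from each bank, and start everyone's ten-passage window two passages after thawing a working vial.

Before three, add fresh sterile culture-grade DMSO, 100 internal-thread cryovials, cryolabels and a mycoplasma kit unless you're sending out. Check your T175s, medium and isopropanol too. Most tubs hold only 18 vials, so order or borrow two more for the working bank.

It's also worth reserving one FBS lot this week, since serum changes can shift TEER.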